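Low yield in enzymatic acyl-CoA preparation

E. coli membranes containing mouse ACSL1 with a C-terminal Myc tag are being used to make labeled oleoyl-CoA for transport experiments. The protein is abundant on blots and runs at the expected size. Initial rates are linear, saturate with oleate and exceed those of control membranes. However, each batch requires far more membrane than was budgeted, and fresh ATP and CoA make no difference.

Suspect the tag position first. Extra C-terminal residues probably obstruct the domain closure needed for catalysis, leaving an enzyme that works slowly. For human ACSL6, the cost can be around tenfold relative to N-terminal tagging, and mouse ACSL1 may also suffer. Fresh reagents cannot repair this.

Rebuild the plasmid with an N-terminal hexahistidine tag, a short linker and the complete protein, followed immediately by a stop codon.

Because laboratories report inconsistent effects, confirm the diagnosis before scaling up. Prepare membranes separately from cells carrying the rebuilt, Myc-tagged, untagged and empty plasmids. Avoid co-expression, which may let the impaired protein suppress the active one. Quantify monomer plus dimer with a single ACSL1 antibody. Assay near 0.1 mM Triton X-100, with 1–20 mM ATP and under 20% conversion. Subtract the empty-vector rate and divide by the ACSL1 amount.

Switch constructs if activity per enzyme improves. Do not treat the old rates, or published rates from similar fusions, as native values.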